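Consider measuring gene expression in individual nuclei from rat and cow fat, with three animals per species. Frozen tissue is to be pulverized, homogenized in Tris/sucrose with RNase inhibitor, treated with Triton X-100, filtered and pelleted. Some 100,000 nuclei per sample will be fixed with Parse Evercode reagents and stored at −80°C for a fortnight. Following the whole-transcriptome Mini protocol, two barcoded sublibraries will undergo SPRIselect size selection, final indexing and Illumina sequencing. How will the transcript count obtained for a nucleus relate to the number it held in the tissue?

Let's follow one transcript. To be counted, it must stay in the nucleus through isolation, survive fixation, be reverse-transcribed, receive every barcode and get sequenced. We lose molecules at each step, and collapsing PCR duplicates prevents double counting without restoring any.

Split-pool barcoding works best on clean, intact cells or nuclei, because each serves as its own reaction vessel. Does fat give us those? Lipid, RNases and freezing damage can cause clumping, degradation and leakage. But detergent and pelleting remove most lipid, we have RNase inhibitor, and a fortnight frozen after fixation is routine. We should expect variable recovery, and check nuclear integrity before fixing, without presuming failure.

Could adapter dimers steal reads? They would have to occupy much of the run to matter. They are far shorter than real library fragments, so bead selection, including the usual cleanup after indexing, should remove most. Survivors wouldn't count as transcripts.

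So our count will be a substantial underestimate, roughly a few percent to perhaps a fifth of what the nucleus held, typically hundreds to a few thousand molecules. The fraction will vary among nuclei, samples and species, and many scarce transcripts will read zero. We can compare normalised expression profiles, but we can't read the counts as absolute contents.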